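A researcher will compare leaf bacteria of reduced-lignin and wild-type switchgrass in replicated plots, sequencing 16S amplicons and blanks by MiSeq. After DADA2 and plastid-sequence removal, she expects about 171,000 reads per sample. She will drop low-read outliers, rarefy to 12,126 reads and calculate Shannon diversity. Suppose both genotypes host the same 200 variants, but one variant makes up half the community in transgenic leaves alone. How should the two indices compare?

Rarefying discards about 93% of a typical library, so it is fair to ask whether it loses enough rare variants to distort the comparison. With only 200 variants, however, 12,126 reads is ample. Even where one takes half, the other 199 average about 30 reads each. Any rare enough to be missed contribute almost nothing to Shannon diversity. The expected downward bias is roughly 199/(2 × 12,126), or 0.01 natural-log units, and is similar in both genotypes.

The handling steps also do more than their intended jobs. Extraction reagents and tubes can add bacterial DNA, while lysis and primers favour some taxa. The blanks cover the former, and the latter acts on the same variants in both genotypes, so it would have to suppress the dominant one severely to hide its effect. Grinding and PCR also recover plant mitochondrial sequences, which should be dropped along with the plastids. These are easily recognized and would have to fill a large share of the remaining reads to mask the contrast.

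The transgenic leaves should therefore have clearly lower Shannon diversity, because their evenness is lower despite equal richness. If the wild-type variants are equally abundant, its index is ln 200, about 5.3, against about 3.3 for the transgenic with its remaining half evenly shared. A more realistic, uneven wild type narrows the gap: an index of 4 would correspond to roughly 2.7, assuming the other variants keep their relative proportions. Either difference dwarfs the effect of rarefying.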